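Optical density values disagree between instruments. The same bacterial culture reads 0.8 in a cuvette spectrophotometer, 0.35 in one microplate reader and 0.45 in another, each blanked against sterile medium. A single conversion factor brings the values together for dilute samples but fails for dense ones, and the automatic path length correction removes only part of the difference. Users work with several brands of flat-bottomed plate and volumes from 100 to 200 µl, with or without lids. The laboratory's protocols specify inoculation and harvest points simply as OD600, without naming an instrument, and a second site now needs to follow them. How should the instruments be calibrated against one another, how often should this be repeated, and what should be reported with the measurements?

Choose one cuvette spectrophotometer as the reference and build a conversion curve for each reader. OD mostly measures scattering, so it depends on detector geometry and becomes nonlinear in dense cultures, which neither a single factor nor path length correction can fix.

First standardize on one plate type, 200 µl and one lid condition, with automatic correction off. Prepare 8 to 12 dilutions of your organism spanning the working range, and read them promptly in triplicate on every instrument, well mixed and blanked against medium. Obtain reference values by diluting to below about 0.4 and multiplying back. Fit a curve for each reader, verify it with an independent culture, aiming for agreement within 10%, and dilute any samples that fall where it flattens.

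Have both sites measure the same lot of roughly 1 µm silica microspheres to link their reference instruments. Recheck with beads monthly, and recalibrate annually or after servicing, a failed check, or a change of plate, volume, organism or medium.

Report the instrument, wavelength, vessel, volume or path length, lid, blank, dilution, correction setting and calibration date, with raw and converted values. Rewrite protocol targets as reference OD600 with each instrument's equivalent, adding CFU per ml for critical inocula. Before converting them, ask which instrument the original authors used, since that could change the intended density more than twofold.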